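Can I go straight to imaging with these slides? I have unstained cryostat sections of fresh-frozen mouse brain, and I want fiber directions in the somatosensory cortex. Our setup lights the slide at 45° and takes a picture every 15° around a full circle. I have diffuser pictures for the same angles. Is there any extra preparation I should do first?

Yes, go straight to imaging. Preparation order matters for paraffin-embedded tissue, where xylene dewaxing pushes gray matter orientations into noise, so those sections are scanned in wax first. Yours are fresh-frozen, and such sections work without wax.

Clean the glass and hold one unsaturated exposure throughout. Divide each picture by its blurred, normalized diffuser counterpart, then find each pixel's peaks roughly 180° apart. Their mean angle, modulo 180°, gives the in-plane direction. As always, check that cortical directions are locally coherent and reappear in the next section.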